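Counting rare tumour cells in blood means staining them for cytokeratin, I read today. Directly labelled antibodies find cells rich in this protein but miss most of those with little, although they recognise the right forms. Validating on a bright cell line conceals the loss. My general takeaway is that success on an abundant target doesn't establish sensitivity for a sparse one.

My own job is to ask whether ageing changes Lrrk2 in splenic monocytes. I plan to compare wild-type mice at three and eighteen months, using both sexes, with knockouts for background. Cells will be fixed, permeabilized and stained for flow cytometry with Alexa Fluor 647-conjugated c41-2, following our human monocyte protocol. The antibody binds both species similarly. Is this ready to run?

I would be trusting a test proven on one target to read another. If the second gives less signal, it can sink into background and be scored as empty. Human monocytes are my bright line, and mouse cells are probably my dim tumour cells, since cultured mouse macrophages hold about one-fifth as much of this protein as human ones. Both ages could match the knockouts, and I'd learn nothing after eighteen months.

So it isn't ready. Endogenous Lrrk2 may be too scarce to resolve, and another clone may not help. Amplified staining recovers many of the tumour cells, but here it is unproven. I'll order BAC transgenics overexpressing unmutated mouse Lrrk2 from its own promoter (JAX 012466), whose macrophages reach roughly human levels. I'll titrate on spleen, subtract knockout medians in every run, and include a few nontransgenic littermates. The results will be reported as overexpression, and for native changes with age I'll immunoblot sorted cells.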